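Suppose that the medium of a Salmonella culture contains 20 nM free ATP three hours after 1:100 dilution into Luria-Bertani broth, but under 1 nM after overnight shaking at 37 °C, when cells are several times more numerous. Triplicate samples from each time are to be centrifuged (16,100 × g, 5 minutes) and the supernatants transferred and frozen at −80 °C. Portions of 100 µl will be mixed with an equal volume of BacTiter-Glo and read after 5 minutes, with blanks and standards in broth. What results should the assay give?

The samples differ from the broth standards in having contained bacteria, and BacTiter-Glo lyses any that remain. This error would not cancel between time points, because the overnight culture is denser. At roughly 10⁻¹⁸ mol of ATP per cell and a few billion cells per millilitre, that culture holds a few micromolar ATP inside cells, possibly less in stationary phase. Erasing the contrast would require around 1% of the cells to reach the assay. Five minutes at 16,100 × g pellets Salmonella efficiently, and careful transfer should leave roughly 0.01–0.1% or less. That contributes a few tenths of a nanomolar to a few nanomolar at worst, enough to raise the overnight floor but not to approach 20 nM. A 0.2 μm filtered portion would settle the matter if the exact low value were important.

Spent broth also differs from fresh broth in pH and composition, so light output and background need not match exactly. The reagent is buffered, however, and supplies half the final volume. Suppression would have to approach twentyfold to create or conceal a difference of this size, whereas tens of percent is more plausible. Any trace ATP in fresh broth that the cells have consumed could make the overnight value slightly negative after blank subtraction. Prompt freezing should preserve the ATP, and the twofold dilution with reagent cancels because the standards receive it too.

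The assay should therefore report close to 20 nM at three hours, about 2 pmol per 100 µl portion and well within its sensitivity. The overnight supernatants should read much lower, around 1 nM or below and possibly indistinguishable from the blank. The fall should be clear, on the order of twentyfold or more, despite the greater cell number, although the exact ratio will be poorly defined because the overnight reading is near background.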